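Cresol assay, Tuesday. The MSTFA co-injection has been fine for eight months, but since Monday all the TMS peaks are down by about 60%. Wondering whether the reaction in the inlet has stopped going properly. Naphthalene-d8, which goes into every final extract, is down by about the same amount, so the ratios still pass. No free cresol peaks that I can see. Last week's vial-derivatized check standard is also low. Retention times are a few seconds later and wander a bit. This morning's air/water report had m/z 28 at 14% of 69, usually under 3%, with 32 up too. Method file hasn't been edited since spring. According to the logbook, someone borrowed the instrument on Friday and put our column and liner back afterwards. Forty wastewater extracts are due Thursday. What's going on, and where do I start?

You most likely have an inlet leak from Friday's reinstallation. Naphthalene-d8 needs no derivatization and the vial-derivatized standard is also low, so the reaction isn't the problem. A leak explains the lost sample, wandering retention and air together.

1. Cool the oven and inlet, since oxygen damages a hot column. With carrier flowing, use an electronic leak detector on the inlet column nut, septum and liner seal. Check the MS nut by spraying a little duster gas while watching its main ion, usually m/z 51 or 83.
2. Replace the septum and liner O-ring, and confirm that the liner is the right one, uncracked and properly seated. Trim the column and reinstall it with a new ferrule at the specified depth.
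3. Run the inlet pressure test. If the MS nut leaks, vent and remake that connection too.
4. Let the air clear until m/z 28 is back under 3%, then check the tune and inject the check standard. Look for the old absolute areas and retention times.

If air persists, check the vent valve and MS door seal, and ask whether the cylinder or gas lines were changed. If air clears but response stays low, check both column insertion depths and the configured column dimensions.

Keep the forty extracts capped and cold until then, and review anything run since Monday, because passing ratios don't protect your detection limits. This should be about half a day's work, leaving Wednesday for samples.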